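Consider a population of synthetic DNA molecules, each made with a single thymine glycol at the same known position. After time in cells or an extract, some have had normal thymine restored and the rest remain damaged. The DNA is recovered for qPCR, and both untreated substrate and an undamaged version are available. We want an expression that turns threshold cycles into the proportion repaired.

Let r be that proportion, and let a damaged molecule give b times the signal of a repaired one. The apparent repaired fraction is then f = r + b(1 − r).

1. **Identify the background.** If pure damaged DNA lags undamaged DNA by g cycles, b = 2^(−g). A primer that stops well before thymine glycol relies on stalling, but the block leaks. A lag of about four cycles makes unrepaired DNA look roughly 6% repaired, obscuring small values of r.

2. **Reduce b through placement.** For a lesion at template position n, counted from the 5′ end, end the primer opposite n−1, with its penultimate A facing the lesion. This +1 primer does not bridge the block. It gives roughly five to six cycles, generally more than ending before or opposite the lesion, perhaps because the terminal pair is distorted. The ranking rests on one sequence context, so screen −1 through +2 on pure templates for the widest gap with efficient control amplification.

3. **Preserve the gap.** Use non-proofreading Taq. Proofreading reduces g to about one, making b about one half.

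4. **Widen it.** Run ten touchdown cycles from 64 to 60 °C, then thirty at 60 °C. If necessary, make the 3′ base a locked nucleic acid, accepting slower amplification. Two locked bases nearly stop the reaction.

5. **Exclude other signals.** Titrate template between 1 attomole and 1 femtomole. Block the complementary strand's 3′ end and omit the other primer's site from it.

6. **Cancel differences in recovery.** With a lesion-free reference amplicon on the same molecule, ΔCt = Ct(test) − Ct(reference). With an undamaged control processed alongside, ΔΔCt = ΔCt(sample) − ΔCt(control). Near-perfect doubling gives f = 2^(−ΔΔCt).

7. **Solve for repair.** Untreated damaged substrate has r = 0, so its f equals b. Rearranging the first equation gives r = (f − b)/(1 − b).

Check this estimate with known mixtures. It describes the recovered synthetic DNA and does not measure repair in chromatin.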